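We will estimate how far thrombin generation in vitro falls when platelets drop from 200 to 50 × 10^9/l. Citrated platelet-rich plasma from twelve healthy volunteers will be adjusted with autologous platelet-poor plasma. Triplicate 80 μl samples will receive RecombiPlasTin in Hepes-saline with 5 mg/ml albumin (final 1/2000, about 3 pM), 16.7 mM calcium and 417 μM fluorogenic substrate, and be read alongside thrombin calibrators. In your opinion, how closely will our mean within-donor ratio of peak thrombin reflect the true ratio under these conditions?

The obvious reading is that the mean ratio will be a good estimate. Each donor is their own control, and dilution with autologous plasma changes the platelet count while keeping coagulation factors, inhibitors and citrate essentially constant.

To undo this, something would have to distort one platelet level more than the other. Residual platelets in the platelet-poor plasma are a candidate, because the low-count sample contains more of it. However, properly spun plasma usually retains only a few × 10^9/l. Even 5 × 10^9/l would raise a nominal 50 to about 54, which is small beside a fourfold reduction.

One might also wonder about the phospholipid in RecombiPlasTin, which could substitute for platelet surface. Little is supplied at 1/2000, and both samples receive the same amount. It is also part of the conditions for which the ratio is being defined, as is the 3 pM tissue factor, so its influence is not a measurement error. Standard calibrator processing handles substrate depletion and the optical effects of plasma, and any shared scaling error cancels in the ratio.

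What remains is mainly sampling variation. If individual ratios had a standard deviation of roughly 0.10–0.15, twelve donors would give a 95% confidence interval of about ±0.06–0.10.

The straightforward reading holds. The mean within-donor ratio should closely reflect the true ratio for healthy donors in this assay, with little systematic bias.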